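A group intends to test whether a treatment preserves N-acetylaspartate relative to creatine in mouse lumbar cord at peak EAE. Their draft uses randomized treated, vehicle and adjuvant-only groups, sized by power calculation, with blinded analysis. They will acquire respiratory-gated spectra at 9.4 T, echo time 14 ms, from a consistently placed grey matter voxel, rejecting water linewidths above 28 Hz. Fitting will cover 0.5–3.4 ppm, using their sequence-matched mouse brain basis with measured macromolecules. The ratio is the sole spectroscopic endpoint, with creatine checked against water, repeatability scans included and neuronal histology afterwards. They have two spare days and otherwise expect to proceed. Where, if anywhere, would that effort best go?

The endpoint rests mainly on two strong singlets, N-acetylaspartate at 2.01 ppm and creatine at 3.03 ppm. Their chemical shifts are the same in cord and brain, so a sequence-matched basis transfers well. Cord is richer in glycine, which a brain basis might omit, but its resonance near 3.55 ppm lies outside the fitted range. Stopping at 3.4 ppm also avoids most trouble from residual water, at the cost of a second creatine peak that the ratio does not need.

Immunization does more than induce disease. It leaves an oily depot under the skin and causes systemic inflammation, either of which might affect a lumbar spectrum. The depot lies well outside a grey matter voxel, however, and the adjuvant-only group shares both effects. Anaesthesia and weight loss can alter lactate and ketones, whose main signals are separated from the two singlets. Breathing and vertebral bone degrade the field, which gating and the linewidth limit address. At 9.4 T, 28 Hz is 0.07 ppm, so N-acetylaspartylglutamate will be poorly resolved and the numerator is best understood as including some of it.

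Disease could also change the denominator, and the comparison with water will help expose that, allowing for oedema. The remaining risk is that inflamed cord has a different macromolecule and lipid background near 2 ppm, which matters at an echo time of 14 ms. Those signals are broader than the singlet, though, and grey matter placement avoids the heaviest demyelination. Extra signal in the sicker animals would more likely shrink a treatment benefit than create one. Histology will give an independent indication of whether a preserved ratio accompanies preserved neurons.

Two days spent measuring macromolecules in healthy cord would not settle that disease-specific question, and repeatability is already covered. None of these concerns makes a good case for further preparation, so the group should proceed with the draft and keep the spare days.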